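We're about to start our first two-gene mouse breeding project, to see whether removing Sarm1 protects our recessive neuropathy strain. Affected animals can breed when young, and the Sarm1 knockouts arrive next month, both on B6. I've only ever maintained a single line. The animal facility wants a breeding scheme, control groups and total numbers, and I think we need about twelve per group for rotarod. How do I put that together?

I'd use three crosses, so that all four groups are littermates. Calling your mutation m:

- Cross young m/m animals to Sarm1 knockouts, using three pairs. All pups are double heterozygotes.
- Cross those to m/m, producing about 60 pups. Keep the Sarm1 heterozygotes, which gives roughly 15 m/m and 15 m/+.
- Mate those two types together, using eight to ten pairs. Each group you need makes up one eighth of the pups.

The groups are affected (m/m) and unaffected (m/+), each either Sarm1 wild type or knockout. Your main comparison is between the two affected groups, while the others show normal performance and any effect of Sarm1 loss alone.

Twelve per group takes 96 pups on average, so budget 130. With earlier generations and founders, request about 220 mice, including 48 for testing, and allow about a year. Check the twelve with a power calculation from your strain's rotarod data. Balance the sexes, or double the final cohort to analyse them separately.

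First check your gene's position. Sarm1 is on chromosome 11, and linkage would mean screening for recombinants. If carriers have any phenotype, intercross double heterozygotes for true wild type controls, although each group then falls to one in sixteen.

Test blind at matched ages, and add nerve histology, since rotarod can miss partial protection.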